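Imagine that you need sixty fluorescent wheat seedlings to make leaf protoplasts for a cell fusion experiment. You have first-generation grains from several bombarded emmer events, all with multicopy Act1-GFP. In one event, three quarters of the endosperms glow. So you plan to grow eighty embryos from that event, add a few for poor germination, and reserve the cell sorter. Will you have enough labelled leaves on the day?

You might have none. Your arithmetic uses an endosperm ratio to predict leaves. In this kind of wheat the tissues usually agree, but glowing grains can produce dark seedlings, and occasionally an entire event does.

So spend a week finding out. From each of several events, sprout about thirty glowing grains, some dark ones and wild type, and look at the seedlings. Reject events whose glowing grains mostly fail, and pick individual seedlings where a few fail. Reserve the sorter once you have seen which event gives fluorescent leaves.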